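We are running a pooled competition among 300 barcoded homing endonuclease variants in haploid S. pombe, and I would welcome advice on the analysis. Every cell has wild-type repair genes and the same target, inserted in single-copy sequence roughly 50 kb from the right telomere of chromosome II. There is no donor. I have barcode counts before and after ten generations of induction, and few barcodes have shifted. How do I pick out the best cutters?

The usual approach ranks variants by barcode depletion, which assumes that cut cells stop dividing. At your site they may barely pause. The dispensable tip is lost, degradation runs roughly 20 kb inward, and a repeat recombines to supply a new end. The target is then gone, so an excellent cutter can keep its share of the pool.

Check for essential genes distal to the target, and search inward to the first essential gene for repeats shared with chromosome ends. Then compare a known active enzyme with an inactive one by quantitative PCR across the site during the first hours, normalized to an uncut locus. Efficient cutting with normal growth rules out depletion as a readout.

Rebuild the host with the target at lys1, between essential genes and without nearby flanking direct repeats. Confirm killing there, then divide each barcode's induced frequency by its uninduced frequency and normalize to a no-site pool. Lower values indicate better cutters. Evidence for this rescue comes from one locus, so map several existing survivors by inward PCR and sequence their junctions.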